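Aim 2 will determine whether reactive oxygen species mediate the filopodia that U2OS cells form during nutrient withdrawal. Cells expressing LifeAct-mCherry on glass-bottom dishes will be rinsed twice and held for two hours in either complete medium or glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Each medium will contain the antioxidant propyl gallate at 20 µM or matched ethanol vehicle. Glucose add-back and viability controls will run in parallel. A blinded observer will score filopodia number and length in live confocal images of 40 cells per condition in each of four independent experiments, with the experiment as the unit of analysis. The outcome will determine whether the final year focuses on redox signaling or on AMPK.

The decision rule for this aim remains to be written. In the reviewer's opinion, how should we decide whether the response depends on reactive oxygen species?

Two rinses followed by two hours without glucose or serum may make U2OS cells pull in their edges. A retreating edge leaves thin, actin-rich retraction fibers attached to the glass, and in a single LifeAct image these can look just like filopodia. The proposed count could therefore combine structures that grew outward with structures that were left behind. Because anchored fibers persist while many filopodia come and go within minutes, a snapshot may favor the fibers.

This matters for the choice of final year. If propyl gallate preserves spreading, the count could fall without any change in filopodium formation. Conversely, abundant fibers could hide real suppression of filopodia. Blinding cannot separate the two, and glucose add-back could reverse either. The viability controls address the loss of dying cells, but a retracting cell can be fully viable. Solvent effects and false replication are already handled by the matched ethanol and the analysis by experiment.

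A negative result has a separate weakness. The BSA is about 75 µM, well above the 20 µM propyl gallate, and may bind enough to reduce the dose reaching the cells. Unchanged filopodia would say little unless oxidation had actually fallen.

Even with enough free drug, which oxidant would fall, and which might rise? A phenolic scavenger can turn superoxide into hydrogen peroxide, and gallates can also generate peroxide in culture medium. Because peroxide enters cells and is a common signal, there is a real risk that this antioxidant sustains or enhances the response. Requiring it to inhibit could send the final year toward AMPK for the wrong reason.

I would ask the applicants to remove peroxide directly by adding catalase to the starvation medium, and to supply it at a nontoxic dose to fed cells. They should count only protrusions seen to extend in brief movies, which settles the retraction problem, and use heat-inactivated catalase to control for the added protein.

The redox work should proceed if active catalase consistently prevents most of the rise in filopodia and added peroxide induces them, whatever propyl gallate does. If neither happens, AMPK is the more reasonable choice, though intracellular oxidants would not be ruled out. A split result should be reported as unresolved.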